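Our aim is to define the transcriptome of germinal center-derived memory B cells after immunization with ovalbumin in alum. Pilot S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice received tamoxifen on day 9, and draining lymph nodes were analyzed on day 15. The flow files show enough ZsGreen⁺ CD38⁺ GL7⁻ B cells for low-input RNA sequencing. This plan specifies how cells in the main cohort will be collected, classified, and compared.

Origin will be assigned using division history together with ZsGreen. Throughout the response, S1pr2-CreERT2 also labels activated cells that become memory outside germinal centers (GCs). These may make up about half of labeled memory, even with a delayed pulse, so pooling would blend two distinct transcriptomes. We will not sort on isotype, which can lose half or more of GC-derived memory, or on antigen binding, which can favor GC-independent cells.

1. We will breed mice carrying S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Once doxycycline shuts off mCherry production, fluorescence halves at every division.
2. On day 6, mice will receive 2 mg doxycycline intraperitoneally, followed by six days of drinking water containing 1 g/L doxycycline and 5% sucrose. We will gavage tamoxifen on day 9 and harvest on day 15.
3. Cells will be stained for B220, CD38, GL7, CD95, IgM, and IgD. Viability dye, CD4, CD8, NK1.1, and F4/80 will share a near-infrared dump channel.
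4. We will select live, dump-negative singlets that are B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺.
5. Each animal's mCherry boundary will lie between its bright follicular cells and its dim CD38⁻ GL7⁺ CD95⁺ GC cells. Low signal represents at least four divisions.
6. We will collect low cells as predominantly GC-derived and high cells as GC-independent, then compare expression with samples paired by mouse.

Findings from other laboratories are mixed, so validation will precede RNA sequencing. Nearly all GC cells must be low, and high memory should be almost wholly unswitched. Low memory should show more somatic mutations and higher CD80 and PD-L2.

Division remains a proxy for origin, and vigorous extrafollicular proliferation could put GC-independent cells in the low gate. If validation fails, we will describe the fractions by division history alone.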